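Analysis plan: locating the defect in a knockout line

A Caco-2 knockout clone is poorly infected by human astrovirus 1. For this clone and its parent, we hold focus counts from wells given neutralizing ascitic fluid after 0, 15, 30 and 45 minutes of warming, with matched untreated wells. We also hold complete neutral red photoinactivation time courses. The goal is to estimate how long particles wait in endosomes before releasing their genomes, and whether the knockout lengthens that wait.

These data cannot give endosomal waiting time. Subtracting the antibody half-time from the neutral red half-time treats antibody escape as internalization, and may give a negative duration. In parental cells, half-release is expected at about three quarters of an hour, whereas half-escape takes around an hour with a monoclonal and can take two with serum. The cause of this lag is unestablished.

We will estimate relative delays instead:

1. Repeat the antibody series with points added at 60, 120, 180 and 240 minutes, continuing if either line is still rising. The present series probably ends before half-escape.
2. Keep stopping conditions identical, and require nearly complete neutralization at zero minutes.
3. Express counts as fractions of each line's antibody-free counts, and interpolate the time to 0.5.
4. Within each assay, divide the knockout half-time by the parental half-time.

Similar ratios above one will support an entry delay without timing any intermediate step. Measuring internalization itself will require a separate experiment that inactivates surface particles chemically or biochemically, without antibodies.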